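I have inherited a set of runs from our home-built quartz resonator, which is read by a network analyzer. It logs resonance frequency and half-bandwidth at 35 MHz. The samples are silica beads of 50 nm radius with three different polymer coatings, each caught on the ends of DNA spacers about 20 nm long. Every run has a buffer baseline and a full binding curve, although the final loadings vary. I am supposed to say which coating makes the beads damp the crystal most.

First I need dissipation: ΔD = 2ΔΓ/f, where ΔΓ is the unnormalized half-bandwidth shift and f is 35 MHz. Different electronics leave the physics alone. Spheres suspended on spacers interact through the liquid even when sparse, so |Δf| tracks their number while damping follows roughly its 0.85 power.

That rules out dividing bandwidth by frequency shift. Doubling the load would lower that ratio about 10%, and extrapolating to an empty crystal would give an intercept dependent on my fitting window.

I'll zero both channels just before binding, normalize frequency consistently, and bin the points that clear noise and drift so the plateau cannot dominate. Log ΔD against log |Δf| should be straight, with slope near 0.85. If so, each coating gets a = exp[mean(ln ΔD − 0.85 ln |Δf|)], reported with exponent, units and range. It should stay unchanged over the interval all runs share.

The largest a identifies the strongest damping at equal frequency shift, though a thicker coating could raise it through size alone. If slopes disagree, I'll compare ΔD at one common |Δf|.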